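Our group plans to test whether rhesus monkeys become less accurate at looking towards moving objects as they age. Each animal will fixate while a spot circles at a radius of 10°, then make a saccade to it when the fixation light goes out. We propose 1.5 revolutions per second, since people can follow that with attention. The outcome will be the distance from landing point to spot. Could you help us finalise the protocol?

Check the speed before comparing ages. In humans, saccades to revolving targets fall short well below the attentional tracking limit, losing nearly half their amplitude at 2 revolutions per second on a 12° orbit. Your spot would move at about 94°/s. If monkeys behave similarly, motion-related undershoot could dominate your error score.

Human undershoot appears to follow linear speed, with a ceiling near 20°/s the best starting bet. Treat that as a value to test in your animals. Dividing it by the orbit's circumference gives about 0.32 revolutions per second.

Pilot speeds on either side of this in younger and older monkeys. Intermix stationary trials, and compare gain (amplitude divided by radius) with each animal's own baseline. Blank the spot at saccade onset to limit adaptation. Keep short saccades, and make sure your reward window does not screen them out.

Score direction separately, because a speed ceiling protects only amplitude. Run the age comparison at a speed where both groups show acceptable gain, lag and scatter.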